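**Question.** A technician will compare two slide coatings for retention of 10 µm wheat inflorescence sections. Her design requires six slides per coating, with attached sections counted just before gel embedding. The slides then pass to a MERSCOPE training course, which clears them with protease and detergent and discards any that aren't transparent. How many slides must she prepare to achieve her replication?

**Model answer.** The workflow contains a pass-or-fail test of appearance, and such tests can eliminate sound samples of an unusual type. Root DNA, for example, may be rejected for poor absorbance ratios although it would amplify. Wheat sections likewise remain visible, probably because of their cell walls, even when background fluorescence and DAPI staining show them fit to image. The course may well discard usable slides.

To reduce her replication, however, rejection would have to precede measurement. Her counts are complete before clearing begins, so every slide contributes whatever its later fate. She should prepare twelve slides, six per coating, and analyse them all as planned.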